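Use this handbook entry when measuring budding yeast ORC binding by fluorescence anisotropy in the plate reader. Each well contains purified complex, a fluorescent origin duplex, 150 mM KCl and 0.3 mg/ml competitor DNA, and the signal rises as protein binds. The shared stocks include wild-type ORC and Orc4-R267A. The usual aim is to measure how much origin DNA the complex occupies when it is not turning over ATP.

1. Suppress hydrolysis by giving wild-type ORC ATPγS, because this preserves approximately normal binding. Check for slow turnover during lengthy reads.
2. Include ATP wells and apyrase-treated, nucleotide-free wells to define stimulated and basal binding.
3. Do not substitute R267A untested. Its footprints look normal in gentle conditions, but gel shifts in this buffer lack wild type's roughly sevenfold response to ATP.
4. Since assay format may matter, test both proteins here below saturation. Subtract free-probe anisotropy, then divide the ATP signal by the nucleotide-free signal. A mutant ratio near one, when wild type binds with ATPγS, indicates a separate binding defect.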